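How can a structure be plentiful and still escape its standard test?

R-loops form when RNA pairs with DNA and displaces one strand. They are often measured as the gel signal that the enzyme RNase H removes. When the displaced strand folds into a quadruplex, some survive, probably because that fold is so stable, and the count falls short.

Peptide β-sheets are usually recognised by an X-ray scattering peak at 4.8 Å. Certain fibrils contain sheets yet give no such peak, possibly because of oblique packing. Infrared spectroscopy still finds them.

Each test relies on a trait that only some versions of its target possess.

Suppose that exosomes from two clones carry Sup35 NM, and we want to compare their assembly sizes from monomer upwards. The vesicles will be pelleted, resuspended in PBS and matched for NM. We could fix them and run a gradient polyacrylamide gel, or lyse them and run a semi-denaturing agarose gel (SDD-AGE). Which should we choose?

This question also spans several versions, and the agarose method would shortchange those without its required trait.

| Target | Trait required | Overlooked |
|---|---|---|
| R-loops | Digestibility | Some with quadruplexes |
| β-sheets | A 4.8 Å peak | Sheets in certain fibrils |
| NM assemblies | SDS resistance and sufficient size | Small oligomers |

Two preparations can therefore appear the same by SDD-AGE despite markedly different oligomer content.

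Choose fixation, and do it before detergent can separate the subunits.

- Mix 10 µL of unlysed vesicles with 5 µL of fresh 0.015% glutaraldehyde, giving 0.005%.
- Incubate for 15 minutes at 37°C, then quench with 1 µL of 1 M Tris-HCl, pH 8.
- Run SDS-PAGE, blot, and compare the discrete oligomer bands.
- Treat exosomes carrying only soluble NM identically. Neither parallel predicts this, but they can give a smear that their lysate lacks, so smearing alone does not demonstrate aggregation.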